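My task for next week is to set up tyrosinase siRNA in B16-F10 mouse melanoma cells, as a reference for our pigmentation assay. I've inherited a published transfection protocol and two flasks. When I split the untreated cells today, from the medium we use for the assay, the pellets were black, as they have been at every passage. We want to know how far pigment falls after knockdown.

Is there a target to knock down? A published protocol can point to cells that scarcely express the gene, and with nothing else to go on I'd check controls from unrelated RNA-seq studies. These cells keep making melanin as they divide, though, and that requires tyrosinase. Our stock plainly expresses it under assay conditions.

I'll go ahead with two independent siRNAs and a non-targeting control, verify loss of the protein, and measure melanin per cell. I'll allow several days, because the existing pigment needs time to dilute out.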